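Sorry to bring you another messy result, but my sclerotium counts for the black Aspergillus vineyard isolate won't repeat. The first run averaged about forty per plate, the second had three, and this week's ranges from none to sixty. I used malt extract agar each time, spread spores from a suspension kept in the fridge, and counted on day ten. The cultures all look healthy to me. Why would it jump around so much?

The likeliest cause is the inoculum. Sclerotium formation is sensitive to crowding, and a refrigerated suspension settles, clumps and gradually loses viability, so the same volume delivers different numbers of live spores between runs and even between plates. The cultures can look perfectly healthy throughout. Harvest fresh spores from a seven-day culture into 0.05% Tween 80, filter and count them, and vortex before each plate. I'd also replace spreading with a central 2 µL spot of about 1,000 spores, which is much less sensitive to dose.

Next comes air and light, especially with none to sixty in a single run. Tight sealing and light can both suppress sclerotia, and plates in a stack get different amounts of air and light. Keep them unsealed in a single layer in a dark, ventilated box at a steady 25 or 30°C, whichever is nearer your usual setting. See whether this week's empty plates shared a position or wrapping.

The agar may contribute too, since depth and malt extract lot both matter. Pour a measured 25 mL from one batch and use plates of the same age.

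To separate these in one run, spread four plates each with your old suspension and with fresh spores at 100, 10,000 and a million per plate. Add four spotted plates, and four more spotted and sealed with Parafilm. A trend with dose implicates density, while a drop on sealing implicates aeration. Use whichever setup gives good numbers with the least scatter, though some spread is normal.

If replicates still range from none to dozens, your isolate may be a mixture, which is common with vineyard black aspergilli. Make five single-spore lines, compare them and freeze a reliable producer in 20% glycerol, starting every run from that stock. If all produce poorly, try about 25 spores per plate at 30°C on malt extract agar with 1% (v/v) Triton X-100, which induces sclerotia in many A. niger strains. Your isolate may be another species, so check it against plain plates, and report those counts as Triton-induced.

Before discarding this week's plates, wash off the conidia with Tween solution in the cabinet and recount, because sclerotia hide under the black heads. In future, count on day 14 as well to catch late starters.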